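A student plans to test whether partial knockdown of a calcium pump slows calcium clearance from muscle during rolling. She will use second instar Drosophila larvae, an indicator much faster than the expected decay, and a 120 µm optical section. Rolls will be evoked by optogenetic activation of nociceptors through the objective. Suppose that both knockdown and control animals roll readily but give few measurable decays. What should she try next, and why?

Model answer: A sluggish indicator is the obvious suspect, but hers is fast enough to follow the decay.

The important feature is that a directional stimulus shares its axis with a detector that sees only part of the specimen. If the specimen orients to the stimulus, the detector receives a selected portion of the response. An event can then occur in every trial and hardly ever be recorded.

A roll is a contraction wave traveling around the body, and her section, about half a larva deep, shows either its contracting or its relaxing phase. Clearance belongs to the relaxing phase. If that is usually on the far side, she will lose most trials, and may be tempted to time the disappearance of muscles into the C-bend instead. This would measure their blurring together and could hide a real effect of the knockdown.

Larvae in fact roll toward the side receiving nociceptive input. With light through the objective, roughly 80% of rolls present contracting muscles, probably because nociceptors nearer the lens are more strongly activated. She should therefore try activating the downstream Goro command neurons in both genotypes, since this has yielded both views. She should count the phases before exclusions, without assuming an even split, and fit decays only from relaxing views. If she must keep her present trigger, she should allow about six rolls per usable recording, or around ninety per genotype for fifteen relaxing views.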